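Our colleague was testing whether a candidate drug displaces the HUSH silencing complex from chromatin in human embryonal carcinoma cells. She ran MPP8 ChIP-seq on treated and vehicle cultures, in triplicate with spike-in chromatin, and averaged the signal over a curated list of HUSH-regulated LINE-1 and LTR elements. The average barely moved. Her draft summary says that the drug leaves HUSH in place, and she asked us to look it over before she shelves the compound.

The compound should not be shelved yet. MPP8 also binds chromatin independently of HUSH, notably at LTR elements occupied by TRIM28. A curated list does not exclude this binding, because both complexes can sit on the same element. Her flat average could therefore combine a loss at LINE-1 elements with a HUSH-independent gain at LTRs. Spike-ins cannot tell which complex carries the protein.

She should profile TASOR, the defining HUSH subunit, in both treated and vehicle cultures, preferably through an endogenous tag. She should then divide the vehicle peaks into those with both proteins and those with MPP8 alone, and split them by TRIM28 occupancy, repeat family and H3K9me3. For each protein in each class, she needs log2(treated/vehicle) of normalized signal.

TASOR gives the verdict. Where it falls while MPP8 rises, HUSH has been lost and independent MPP8 binding has increased. The evidence for this divergence comes from mouse embryonic stem cells, so her own comparison must establish whether it occurs here. Meanwhile, she can report only that average MPP8 binding was unchanged.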